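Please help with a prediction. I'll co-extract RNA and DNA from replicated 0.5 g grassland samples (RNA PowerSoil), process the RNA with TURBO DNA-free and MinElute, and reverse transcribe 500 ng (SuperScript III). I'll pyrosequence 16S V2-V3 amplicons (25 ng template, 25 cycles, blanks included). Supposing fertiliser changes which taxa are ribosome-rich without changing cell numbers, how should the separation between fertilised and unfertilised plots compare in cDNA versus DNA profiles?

Reading rRNA against rRNA genes is an idea that comes from growing cultures, where ribosome content follows growth and nearly all DNA belongs to living cells. Soil differs, because dormant cells retain ribosomes and DNA persists from dead ones. That would matter if you wanted growth rates, but your supposition is about ribosome content itself, which is what cDNA samples. Dormant cells add a steady background that may soften the shift, while relic DNA makes the DNA profiles even less responsive. Neither reverses the comparison.

The enzymes also rely on clean nucleic acid, and soil humics can inhibit both DNase and reverse transcriptase. Surviving genomic DNA would pull the cDNA profiles towards the DNA ones. However, your extraction kit was designed for soil, you have a further cleanup, and cells generally carry hundreds to thousands of ribosomes per 16S gene. Reverse transcription would have to fail badly, alongside poor digestion, for carryover to erase the difference. A no-RT reaction among your blanks will check that.

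Finally, 25 ng of cDNA holds far more 16S targets than 25 ng of genomic DNA, so those reactions will plateau earlier within your 25 cycles. That can add chimeras and somewhat compress abundance differences. It applies to fertilised and unfertilised samples alike, though, and is unlikely to flatten a substantial shift in a community this diverse.

I would expect clearer separation between fertilised and unfertilised plots in the cDNA profiles, with little or none beyond ordinary plot variation in the DNA profiles. Taxa that become ribosome-rich should gain cDNA share while their DNA share stays about the same. The cDNA and DNA profiles will probably also differ from each other regardless of treatment, so compare the fertiliser effect size within each, and describe the result as a shift in relative ribosome content.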